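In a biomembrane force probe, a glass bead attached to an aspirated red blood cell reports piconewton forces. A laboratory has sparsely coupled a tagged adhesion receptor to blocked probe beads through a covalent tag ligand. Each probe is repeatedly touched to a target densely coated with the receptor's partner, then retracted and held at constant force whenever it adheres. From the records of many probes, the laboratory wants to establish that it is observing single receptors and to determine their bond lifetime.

Start from what a pull can break. With a covalently anchored receptor, the adhesive bond opens and the receptor remains available. With a receptor adsorbed to the blocking layer, the anchor may fail first. This is the likely reason that even well-blocked beads can adhere once and never again. Since competing failure rates add, these events may be too brief, and scoring every adherent probe overstates activity. The procedure follows from that difference.

1. Isolate the adsorption route. Make probes lacking only the tag ligand, then block, incubate with the full receptor fusion, wash and test them identically. Run protein-free probes too, although they cannot expose adsorbed receptor.

2. Demand evidence that the anchor survived. Score a probe as active only after two separate loaded adhesions. If mocks achieve this, improve washing or require more. Report single-adhesion probes, leave them in the total, and discard their lifetimes.

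3. Allow enough opportunities. Estimate the event rate k from repeating probes. When adhesion per touch is rare, counts over a cycling time T are approximately Poisson, so the probabilities of zero and one sum to exp(−kT)(1 + kT). Choosing kT = 6 loses under 2% of real receptors. Confirm contact throughout.

4. Convert activity to occupancy. Random loading leaves exp(−λ) of probes empty, so an active fraction f implies λ = −ln(1 − f). The share of active probes carrying several receptors is 1 − λexp(−λ)/f. Dilute to f near 0.1, where this is about 5%.

5. Collect tens of adhesions per probe. Any probe showing multistep release remains active but supplies no lifetimes. Compare the share of such probes with the prediction, which it can considerably exceed.

Finally, confirm that mocks almost never pass, that activity increases with receptor concentration, and that probes agree on lifetime.

The argument fails if force permanently alters the receptor or rebinding is too slow to see, and it cannot prove that the receptor is monomeric. Its experimental basis is qualitative and comes from one actin-binding protein, which makes your own mocks essential.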